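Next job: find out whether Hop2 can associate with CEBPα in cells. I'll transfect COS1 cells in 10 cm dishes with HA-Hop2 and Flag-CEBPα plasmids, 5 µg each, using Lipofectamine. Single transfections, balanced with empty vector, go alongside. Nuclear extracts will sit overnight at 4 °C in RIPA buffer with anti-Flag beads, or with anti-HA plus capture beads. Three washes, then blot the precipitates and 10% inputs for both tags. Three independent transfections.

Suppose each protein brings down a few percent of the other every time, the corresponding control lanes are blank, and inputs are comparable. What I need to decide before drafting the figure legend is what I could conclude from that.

I want to match the claim to what the pull-downs measure. Blank single-transfection controls with comparable inputs tell me that neither protein simply sticks to the beads or to the wrong antibody. Recovery in both directions strengthens that, and a few percent is a reasonable yield after RIPA washes.

My first hesitation is that both proteins are tagged and overexpressed in a monkey kidney line. High concentrations could drive an association that is rare at native levels. That would matter a great deal if I were claiming an endogenous complex in a particular tissue. My question is whether they can associate, though, and co-expression is a fair test of that capacity.

I also wonder about bridging, since both proteins can bind DNA. To explain the whole signal, enough DNA would have to remain in the extract and hold both proteins through overnight detergent exposure and three washes. Nuclear extraction usually leaves most chromatin in the pellet, and RIPA disfavours weak contacts, so this is not my leading explanation, although a nuclease-treated sample would test it. A protein intermediary also remains possible, so I would not claim direct binding.

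Finally, the proteins might meet only after lysis. Co-immunoprecipitation cannot strictly exclude that, but both are nuclear, and they are far more concentrated there than in a dilute detergent extract. I have no particular reason to think they would bind only in the tube.

I would conclude that Hop2 can associate with CEBPα when the two are co-expressed. My legend would read: "HA-Hop2 and Flag-CEBPα reciprocally co-immunoprecipitate from nuclear extracts of co-transfected COS1 cells. Single transfections served as controls, and inputs represent 10% of the extract. Blots are representative of three independent transfections." Direct contact and association at endogenous levels would be separate questions.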